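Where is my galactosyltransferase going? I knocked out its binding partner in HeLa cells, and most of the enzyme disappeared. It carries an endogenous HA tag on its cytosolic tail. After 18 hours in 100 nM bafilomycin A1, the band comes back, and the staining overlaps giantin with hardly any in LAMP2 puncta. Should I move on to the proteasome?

Keep lysosomes on your list. Bafilomycin also neutralizes the Golgi and appears to block exit from it, so an enzyme normally bound for lysosomes can be rescued before it leaves. This block is inferred from localization and varies among cell lines, so test delivery in yours.

Leave out bafilomycin and prepare two sets of parental and knockout cells. Feed dextran-coated magnetite for 24 hours and chase for 24 hours. Give one set E64d, leupeptin and pepstatin A for the final 24 hours, leaving the other untreated. Homogenize without detergent, capture lysosomes magnetically from the postnuclear supernatant, and check for Golgi and ER contamination.

Blot for HA, normalize to LAMP2, and take long exposures that include the bottom of the gel. Your tag may survive on small membrane stubs that staining misses.

Extra enzyme plus fragments in knockout lysosomes supports delivery. Digestion can also push the untreated signal below the parental level, so check whether the inhibitors raise it in blots and images. If they do not, the question stays open.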